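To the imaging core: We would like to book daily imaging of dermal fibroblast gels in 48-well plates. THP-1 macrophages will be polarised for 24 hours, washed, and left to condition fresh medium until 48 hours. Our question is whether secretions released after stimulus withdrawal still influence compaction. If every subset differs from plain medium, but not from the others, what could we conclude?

A delayed collection can miss an output that crests early, much as vesicles gathered long after cells are electrically loaded with DNA can carry little of the resulting RNA. Your wash will indeed remove the early M1 cytokine burst, which can flatten differences between subsets.

That misleads only when the claim covers the discarded period. You are asking about secretion after withdrawal, and the 24–48 hour medium is exactly that material. You could conclude that it still influences compaction, with no detectable difference between subsets in that window. Please keep your schedule and send the plates for imaging at 24, 48 and 72 hours.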